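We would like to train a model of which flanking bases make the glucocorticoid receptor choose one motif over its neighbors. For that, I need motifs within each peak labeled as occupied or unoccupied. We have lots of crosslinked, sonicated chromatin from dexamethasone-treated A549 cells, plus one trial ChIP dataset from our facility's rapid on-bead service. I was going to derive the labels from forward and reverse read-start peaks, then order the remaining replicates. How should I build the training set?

In sonicated ChIP, a specifically recovered fragment spans the crosslink, so its forward 5′ end lies left of the protein and its reverse 5′ end lies right. Your labels depend on the library preserving that arrangement.

Ask whether the rapid service uses Tn5. If so, switch to adapter ligation before ordering more. Although on-bead tagmentation seems to cut nearer the protein, it scatters both strands' ends to both sides and can favor longer inserts. You would risk labeling the wrong motif. Tn5 also has sequence preferences, which your model could mistake for the receptor's. Neither more enzyme nor the usual 9 bp adjustment will rescue the strand pattern.

1. Shear all replicates to consistently short fragments, because those breaks determine resolution.
2. After the pull-down, elute, reverse crosslinks and purify. End-repair, A-tail, ligate adapters with T4 DNA ligase and add indexes by PCR.
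3. Clear adapter dimers while keeping short inserts, by gel if needed, and sequence paired-end.
4. Plot each strand's starts around strong, solitary motifs over 200 bp and 2 kb. The wider plot reveals shoulders.
5. Subtract background and compute (forward ends left of the motif + reverse ends right)/(all ends in the window). You want a value near 1, while 0.5 means full mixing. Score your trial data too, since the tagmentation evidence comes from few factors and gives no general figure for the added error.
6. Measure the distance d between lobes, move forward ends right and reverse ends left by d/2, smooth and call summits.
7. Derive a tolerance from summit-to-motif distances and replicate agreement. Label a motif occupied only when it is the sole candidate within that tolerance. Leave unresolved clusters out of both training classes.

If the trial dataset has mixed strands, use its fragment-coverage summits, with their error measured, as supporting evidence only.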